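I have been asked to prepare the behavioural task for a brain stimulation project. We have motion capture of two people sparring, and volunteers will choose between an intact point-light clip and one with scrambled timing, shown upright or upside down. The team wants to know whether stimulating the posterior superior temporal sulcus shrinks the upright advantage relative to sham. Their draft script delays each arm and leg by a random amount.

Stimulation can only shrink an advantage that exists under sham, and this script will probably give none. A delayed arm still moves like an arm, so both clips may look human and suffer equally from inversion. I need to break the timing inside the limbs.

I will keep three randomly chosen three-joint limbs per figure, with no head, in both alternatives. For the foil, I will take an independent segment of length S = 1.5 seconds and draw three offsets uniformly within ±kS/2, where k is scrambling strength. Every limb gets those same three offsets, freshly shuffled among its joints. Half the dots will show at once, with staggered 120 millisecond lifetimes.

Separate staircases on k will give 75 percent thresholds for each orientation, with both clips flipped on inverted trials. Inverted divided by upright should be near two under sham, and I will test whether stimulation lowers that ratio.

Before booking sessions, I will pilot this alongside a control with one offset per limb, which should give about one.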